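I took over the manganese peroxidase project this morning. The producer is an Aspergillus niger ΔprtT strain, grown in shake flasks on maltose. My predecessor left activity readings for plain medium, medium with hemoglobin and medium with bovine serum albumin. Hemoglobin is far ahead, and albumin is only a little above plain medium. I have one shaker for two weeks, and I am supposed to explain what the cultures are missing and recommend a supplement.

Heme is tempting, but albumin is too weak a protein control to justify that conclusion. Even without prtT, heme-free soy or milk can match hemoglobin, while hemin may do nothing.

I'll autoclave 50 g/L stocks of soy protein and skim milk for 15 minutes, then test doses around 5 g/L soy and 7.5 g/L milk. Hemoglobin gets matching protein doses and must be filtered, since autoclaving can cost half the titre or more. I also need unsupplemented, hemin-only and protein-plus-hemin flasks. All get 5 g/L casamino acids to help separate out amino acid nutrition. I'll use 25 °C, initial pH 4.5 and 200 rpm, sampling daily for four days because plain cultures can peak early.

From blank-corrected activities at matched times and protein doses, I'll calculate (supplemented − unsupplemented)/(hemoglobin − unsupplemented). If soy or milk scores near one or higher, added heme is unnecessary, and I'll recommend that protein.

Results differ between labs, so our strain must settle this. I'll prepare the hemin fresh and pursue heme supply only if it helps.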